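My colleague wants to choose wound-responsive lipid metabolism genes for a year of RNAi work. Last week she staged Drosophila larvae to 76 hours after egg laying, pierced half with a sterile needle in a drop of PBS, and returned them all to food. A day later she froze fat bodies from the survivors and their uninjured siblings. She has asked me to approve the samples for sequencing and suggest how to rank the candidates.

Larvae this age are pressurized, so piercing them in PBS regularly forces out gut and fat body. Her ranking could therefore reflect direct organ damage as well as the wound response. Before sequencing, she should repeat the collection, puncturing under mineral oil to keep the organs inside. All groups, including uninjured siblings, should spend ten minutes in oil on ice before feeding again, and any animal with protruding tissue should be discarded. Support for oil is only qualitative, so a pilot scoring extrusion and next-day survival should set her numbers.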